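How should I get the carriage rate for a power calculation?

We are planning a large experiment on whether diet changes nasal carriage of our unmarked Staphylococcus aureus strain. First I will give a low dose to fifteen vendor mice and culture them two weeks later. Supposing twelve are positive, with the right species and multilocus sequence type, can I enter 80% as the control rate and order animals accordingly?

Two S. aureus strains can share a multilocus sequence type, because that scheme reads only seven conserved genes. Vendor mice given a low nasal dose can yield such a lookalike with no detectable inoculum, probably because they already carried it. Your 80% could therefore include failures and leave the main experiment underpowered.

Take nasal and fecal cultures before dosing, and try excluding cages that test positive. Keep sham-dosed mice from that shipment caged apart. Sequence the spa repeat region from 14 random endpoint colonies per animal, and compare the results with verified stock, your saved inoculum, and any baseline or sham isolates. Use whole-genome comparison if spa types are shared or you lack baseline information.

A mouse is a success only if it has matching colonies and that type is absent from baseline and shams. The same dose may establish in one batch and go undetected in another, so repeat the checks for every shipment in the main experiment.

Base your order on confirmed successes divided by mice dosed, allowing for the imprecision of a small pilot.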